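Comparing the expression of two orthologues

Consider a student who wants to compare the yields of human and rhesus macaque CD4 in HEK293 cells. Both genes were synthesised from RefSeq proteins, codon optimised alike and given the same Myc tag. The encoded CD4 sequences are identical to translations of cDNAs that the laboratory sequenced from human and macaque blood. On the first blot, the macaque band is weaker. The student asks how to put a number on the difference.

Synthetic genes inherit any mistakes in their database records, which matters when a record has never been independently confirmed. The RefSeq gH of rhesus lymphocryptovirus, for example, has a probable assembly error near residue 614 that keeps the protein full length but removes a cysteine and greatly lowers expression. In the student's case, both proteins match independently sequenced cDNA at every residue. A faulty reference is therefore excluded, and ordinary quantitative blotting is appropriate.

Transfect the two plasmids in parallel in at least three independent experiments, including a reporter for transfection efficiency. Adjust the lysates to the same protein concentration and load serial twofold dilutions. Stain the membrane for total protein, probe for Myc, and use only signals within the linear range. For each experiment, calculate:

Relative expression = (macaque band / macaque lane total) / (human band / human lane total).

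Report the average and its variation. If transfection efficiency and recovery in the soluble fraction are similar, a reproducible deficit can be read as a real expression difference under these conditions.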